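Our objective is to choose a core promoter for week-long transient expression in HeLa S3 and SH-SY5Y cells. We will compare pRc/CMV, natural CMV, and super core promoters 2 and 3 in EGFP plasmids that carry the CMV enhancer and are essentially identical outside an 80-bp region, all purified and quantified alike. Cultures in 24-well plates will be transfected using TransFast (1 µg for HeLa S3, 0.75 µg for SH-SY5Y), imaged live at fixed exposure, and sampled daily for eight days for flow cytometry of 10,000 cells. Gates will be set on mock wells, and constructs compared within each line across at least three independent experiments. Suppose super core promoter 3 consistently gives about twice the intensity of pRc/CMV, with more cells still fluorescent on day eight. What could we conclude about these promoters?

Fluorescence depends on plasmid delivery as well as transcription, but unequal uptake is an unlikely explanation here. The plasmids differ only within 80 bp, are prepared alike and are given at equal mass within each line, so they should form equivalent lipid complexes. Chance differences between wells would not consistently favour one construct twofold across independent experiments. We would therefore conclude that super core promoter 3, with the CMV enhancer, drives stronger expression than pRc/CMV and keeps it detectable in more cells through day eight, as expected when a higher signal takes longer to dilute below the gate. Of the two, it would be our choice for week-long expression in these lines.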